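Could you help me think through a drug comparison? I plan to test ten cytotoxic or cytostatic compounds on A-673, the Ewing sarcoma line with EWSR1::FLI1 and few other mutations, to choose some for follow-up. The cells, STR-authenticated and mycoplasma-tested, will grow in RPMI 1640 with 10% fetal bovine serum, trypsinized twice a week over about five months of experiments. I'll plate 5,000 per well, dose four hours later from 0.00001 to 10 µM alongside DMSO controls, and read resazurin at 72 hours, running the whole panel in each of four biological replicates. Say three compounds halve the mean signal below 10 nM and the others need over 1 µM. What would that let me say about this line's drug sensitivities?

I'll start with the cells, since five months means about forty passages, during which faster-growing variants could take over and alter drug responses. To overturn these groups, though, drift would have to close a gap of more than a hundredfold. In a long-established, fusion-driven line with few other mutations, grown without drug selection, I'd expect shifts of roughly a few-fold at most. Each replicate also contains the whole panel, so no compound is confounded with culture age, and a large shift would show between runs.

Next I follow the compound into the well. Some binds serum or plastic, some may degrade, and some is pumped out of cells. That could make an individual compound look weak, so the potencies describe nominal doses in this medium. Dosing at four hours catches recently attached cells, but leaves roughly two or three doublings for the drugs to act.

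Finally, surviving cells reduce resazurin to fluorescent resorufin. Overlong incubation can exhaust the dye or reduce it further, but with a normal read that is unlikely to create such a separation. What the number does leave behind is cell fate: arrest and killing can both halve the signal relative to growing controls.

I'd therefore conclude that A-673 is highly sensitive to those three compounds, and at least a hundredfold less sensitive to the other seven, as measured by 72-hour metabolic signal under these conditions. That should be reproducible and is a sound basis for choosing the three. Whether they kill, act selectively on Ewing cells or depend on EWSR1::FLI1 remains for the follow-up.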